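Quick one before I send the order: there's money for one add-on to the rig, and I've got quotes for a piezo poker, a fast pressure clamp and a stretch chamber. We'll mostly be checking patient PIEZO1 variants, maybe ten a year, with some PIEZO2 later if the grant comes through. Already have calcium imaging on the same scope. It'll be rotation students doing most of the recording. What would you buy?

I'd buy the fast pressure clamp. Cell-attached recording is the easiest of these for rotation students to learn, and the stimulus is reproducible between operators. It gives you pressure sensitivity, inactivation and deactivation, which cover most of what changes in patient PIEZO1 variants.

I'd set it up this way:

1. Express variants in PIEZO1-knockout HEK293T cells, with wild type on the same day and a known slow variant such as R2456H as a reference.
2. Standardise pipettes at about 2 to 3 MΩ, since patch size affects apparent sensitivity, and use a high-potassium bath to zero the membrane potential.
3. Hold the patch at −80 mV and apply 500 ms steps from 0 to −80 mmHg in 10 mmHg increments, at least 10 seconds apart. Aim for 10 to 15 patches across three transfections.
4. Use Yoda1 calcium imaging as a companion screen, and check surface expression for silent variants.

The poker is the better choice if PIEZO2 becomes the main project, because PIEZO2 responds poorly to patch suction. It takes longer to learn, so I'd put it in that grant's budget. Poking can also make a slowly inactivating PIEZO1 variant look normal, probably because the cell relaxes under the probe and channels close as the force fades. This may not happen in every setup, so check any normal-looking variant by pressure clamp. The stretch chamber suits imaging cell populations, but won't give you channel kinetics.

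Before ordering, check that the quote includes the pressure and vacuum pump, and that your digitiser has a spare analogue output.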